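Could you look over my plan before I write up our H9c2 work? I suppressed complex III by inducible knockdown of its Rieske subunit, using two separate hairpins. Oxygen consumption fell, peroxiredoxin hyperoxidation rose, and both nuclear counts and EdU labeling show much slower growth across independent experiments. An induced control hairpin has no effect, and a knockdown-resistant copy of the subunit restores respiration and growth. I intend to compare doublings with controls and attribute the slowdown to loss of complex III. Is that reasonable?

Growth arrest under high-dose antimycin A can belong to one lot of that fermentation mixture, even when repeats agree and the oxidative marker rises. Such experiments need several lots before complex III gets the credit. You suppressed the complex genetically, so no antimycin lot can be responsible, and your second hairpin and rescue address off-target effects.

Go ahead as planned. Calculate doublings as log2(final count/initial count), subtract the induced control within each experiment, and report the mean difference with its confidence interval. Show the rescue alongside it to support your attribution.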